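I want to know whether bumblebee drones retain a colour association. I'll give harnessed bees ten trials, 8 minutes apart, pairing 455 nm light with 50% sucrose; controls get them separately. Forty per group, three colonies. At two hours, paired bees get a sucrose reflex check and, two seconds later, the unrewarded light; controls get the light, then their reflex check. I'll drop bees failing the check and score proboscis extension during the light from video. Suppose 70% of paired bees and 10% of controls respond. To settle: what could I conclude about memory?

The groups differ at test as well as in training. Paired bees taste sucrose two seconds before the light, whereas controls see the light first. Sucrose arouses a bee for seconds to minutes, making extension to other stimuli more likely, and at two seconds the proboscis may still be out from the check itself. Both effects favour the paired group and could be large enough to produce much or all of the gap without any memory.

With about forty per group, 70% versus 10% is well beyond sampling noise, but that does not identify its cause. Dropping non-responders does not help, and although video could reveal a proboscis already extended, it cannot distinguish a fresh sensitised response from a learned one.

I should give both groups the unrewarded light first, check the reflex afterwards, and apply the same exclusion rule. A gap under those conditions would support two-hour retention of the light–sucrose association, with a second wavelength needed to show colour specificity. As planned, I could not conclude that the drones remembered.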